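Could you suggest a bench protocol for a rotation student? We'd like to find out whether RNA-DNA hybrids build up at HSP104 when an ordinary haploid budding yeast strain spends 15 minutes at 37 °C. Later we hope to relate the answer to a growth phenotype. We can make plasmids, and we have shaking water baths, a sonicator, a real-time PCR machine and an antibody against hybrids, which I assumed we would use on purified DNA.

Make crosslinked RNase H1 the target of your pull-down, and run a hybrid-binding-deficient version beside it. This method, R-ChIP, shows induced enrichment at HSP104. Your antibody approach, DRIP, shows none there even when a control gene works. In all likelihood hybrids are present, though possibly too labile, short or rare for DRIP.

1. Build strains with FLAG-tagged yeast RNase H1 under a tet-off promoter, the tagged binding mutant, and empty vector. Abundant enzyme might crosslink to a hard-working gene without any hybrid, which the mutant can reveal and empty vector cannot.
2. Maintain them in 5 µg/mL doxycycline, then grow without it for 16 hours, reaching OD600 0.5–0.6 at 25 °C.
3. Divide each culture. Leave one part at 25 °C. Mix the other with an equal volume of 49 °C medium and keep it at 37 °C for 15 minutes.
4. Crosslink 20 OD units for 10 minutes at culture temperature, using 1% formaldehyde in 100 mM potassium phosphate, pH 7.5. Stop with 0.27 M glycine.
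5. Break the cells, sonicate, and spin for five minutes at 2,500 × g. Set aside 2% of the supernatant as input.
6. Mix the remainder with 25 µL anti-FLAG agarose overnight at 4 °C.
7. Wash the beads and elute at 65 °C for 10 minutes in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS.
8. Digest eluates and inputs with 16 µg proteinase K in 250 mM NaCl for one hour at 42 °C, followed by 30 minutes at 65 °C.
9. Purify the DNA, run HSP104 qPCR, and express each result as percent input.

When you reach the growth experiments, include cells without the overexpressed enzyme, since it can blunt R-loop-linked phenotypes. For now, have the student run all six strain and temperature combinations, and score hybrids as induced only if the normal enzyme gains more on heating than either control.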